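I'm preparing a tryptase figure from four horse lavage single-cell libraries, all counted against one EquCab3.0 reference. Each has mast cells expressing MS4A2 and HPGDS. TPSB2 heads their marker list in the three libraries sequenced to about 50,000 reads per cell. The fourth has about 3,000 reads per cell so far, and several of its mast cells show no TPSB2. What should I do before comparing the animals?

Tryptase can seem absent when an annotation files it under an unrelated symbol, as apparently happens with RET in some horse references. That would affect every library counted against the reference. Your TPSB2 already marks mast cells in three libraries, so its counts are where they belong.

Treat the zeros as ordinary dropout from shallow sequencing. Check total UMIs in the negative cells, sequence the fourth library more deeply, and compare normalised mast cell counts pooled per horse. Plot TPSB2 under its present name.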